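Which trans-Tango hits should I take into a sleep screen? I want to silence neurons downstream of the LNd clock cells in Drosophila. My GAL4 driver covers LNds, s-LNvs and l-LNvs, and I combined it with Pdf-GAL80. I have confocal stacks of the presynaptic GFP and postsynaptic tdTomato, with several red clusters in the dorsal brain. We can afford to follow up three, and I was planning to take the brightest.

Choose the clusters that recur with independent LNd drivers. Brightness cannot tell you which cell supplied the trans-Tango ligand, and your plan assumes that Pdf-GAL80 shut off both PDF-positive groups. It may have, but GAL80 can silence one group while sparing another that expresses the same gene. Any spared group will label its own partners, and you could spend the screen studying the wrong circuit.

The essential move is to regard s-LNvs and l-LNvs as possible starter cells until you have observed otherwise. Results from another GAL4 combination are thin evidence for yours, so check the actual tracing genotype at the age and temperature you used.

Start by counterstaining for PER and PDF. In each brain, identify every green soma by marker, size and position. Drop a group from consideration only when you can find its cells and they lack GFP.

Next, account for the fibers of any survivors. The s-LNvs ascend from the accessory medulla into the dorsal brain, whereas the l-LNvs spread over the medulla and cross through the posterior optic commissure. An undetectable tract does not cancel a green cell body.

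Then attribute the remaining green branches tentatively to LNds. Where arbors cannot be told apart, leave them unattributed. Red cells associated with those regions have an uncertain source, and proximity to an LNd fiber will not settle it.

After that, verify the LNd arbor, particularly its terminals, with narrower drivers. A faint split-GAL4 may need 20xUAS-6xGFP for this anatomical check. Inspect those lines for extra cells and missing LNds, repeat trans-Tango with them, and spend your three slots on partners that appear consistently.

If the first stain shows that LNds are the only starters, there are no unwanted arbors to exclude, and you can move straight to ranking reproducible partners.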